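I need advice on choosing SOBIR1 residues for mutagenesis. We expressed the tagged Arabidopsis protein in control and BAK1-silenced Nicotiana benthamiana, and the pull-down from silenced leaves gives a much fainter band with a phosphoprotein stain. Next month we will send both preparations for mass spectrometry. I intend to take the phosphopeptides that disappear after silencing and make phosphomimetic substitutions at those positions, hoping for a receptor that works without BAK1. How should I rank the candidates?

Change the samples before ranking anything. Silencing BAK1 homologues lowers SOBIR1 protein, even though kinase-dead SOBIR1 accumulates more than the active form. Phosphopeptides could vanish merely because the receptor is scarce, sending you after the wrong residues.

1. Restain your gel with Sypro Ruby. Provided the inputs had equal total protein, this shows how much receptor you lost. A barely visible band cannot give a reliable phosphorylation estimate.
2. Prepare unsilenced leaves expressing SOBIR1 alongside a neutral control, normal BAK1 or an untagged dominant negative, D416N or C408Y. Tune the inocula to obtain comparable SOBIR1 levels, and harvest at around 40 hours.
3. Check that the variants reduce cell death and the receptor's Pro-Q Diamond/Sypro Ruby ratio compared with normal BAK1. Kinase-dead SOBIR1 provides the background.
4. Submit these preparations, and normalise each phosphopeptide to unmodified SOBIR1 peptides from the same sample. Prioritise sites that fall reproducibly with both variants.

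Those sites depend on functional BAK1, but need not be its direct targets. Measure abundance when testing your phosphomimetics too, since better accumulation could masquerade as BAK1 independence.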